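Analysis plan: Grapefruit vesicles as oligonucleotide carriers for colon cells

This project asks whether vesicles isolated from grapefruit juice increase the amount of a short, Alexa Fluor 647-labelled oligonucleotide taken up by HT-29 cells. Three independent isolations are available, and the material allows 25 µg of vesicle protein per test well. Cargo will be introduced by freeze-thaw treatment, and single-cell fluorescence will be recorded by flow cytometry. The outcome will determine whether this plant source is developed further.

Sample handling. Loaded vesicles will go onto cells without any cleanup. Ultracentrifugation would ordinarily be used to remove unincorporated oligo, but with tens of micrograms, one run can leave almost no vesicle-associated signal. A negative result would then be uninterpretable. Unincorporated oligo will instead be accounted for by a matched control.

Loading. Each 25 µg portion will be combined with 1 nmol of oligo in 20 µL of DMEM. It will undergo three cycles, each comprising liquid nitrogen freezing, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm.

Exposure. The complete mixture will be applied to approximately 100,000 cells in 250 µL final volume, using vesicle-depleted serum. Reference wells will receive identical buffer and oligo without vesicles. Matching will be based on total input, giving 4 µM in both conditions, since the majority of oligo is expected to remain unbound. Untreated and lipofected wells will accompany every run. Cells will be washed and analysed after 4 hours.

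Endpoints. For each isolation, the primary endpoint is median fluorescence in vesicle wells minus median fluorescence in reference wells. The secondary endpoint is the percentage of positive cells, gated against untreated cells. A small difference will prompt a vesicle titration at constant oligo input.

Quality checks. Parallel preparations will be captured on 4 µm aldehyde/sulfate latex beads and washed at low speed. Beads exposed only to oligo must remain dark. Because the evidence for spin-related loss is narrow and may not extend to plant vesicles, any proposed cleanup will first be assessed by bead fluorescence before and after it. Bead positivity will not be treated as a linear measure of recovery.

Limits. An increase will not be described as encapsulation or cytosolic delivery. If reference wells show strong uptake, the work will move to larger, purified batches with verified recovery.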